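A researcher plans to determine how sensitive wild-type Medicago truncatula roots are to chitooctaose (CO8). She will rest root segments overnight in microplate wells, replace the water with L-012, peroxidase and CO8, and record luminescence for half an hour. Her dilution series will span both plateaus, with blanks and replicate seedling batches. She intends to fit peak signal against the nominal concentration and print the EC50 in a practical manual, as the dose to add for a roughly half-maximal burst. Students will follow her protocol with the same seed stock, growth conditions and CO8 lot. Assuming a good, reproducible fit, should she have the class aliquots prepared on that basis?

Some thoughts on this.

The manual needs a dose that gives about half the maximal signal under this protocol, which is a narrower claim than a receptor affinity. The possible problems can be judged against that purpose.

Light could come from wounding, handling or the reagents themselves. The overnight rest lets the wound response subside, and blanks together with the low plateau reveal the remaining background. An active contaminant in the CO8 could also contribute, but students will use the same lot, so its contribution is already part of the calibration.

Conversely, CO8 could be added without reaching its receptors. It dissolves poorly, some may stick to surfaces, and root chitinases can shorten it. The free concentration may therefore be below the nominal one, making the roots seem less sensitive than they are. Yet the printed number is the amount to add, and students following the same preparation in the same assay should incur much the same losses. Erratic dissolution would be expected to spoil the reproducibility that is assumed here.

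The upper plateau could partly reflect solubility or the detection chemistry rather than a saturated biological response. That would matter for a mechanistic interpretation, but students will meet the same ceiling. A burst falling outside the recording is also unlikely, since chitin responses usually peak well within half an hour. Finally, replicate seedling batches sample the biological variation, while shared seed and growth conditions remove the main reasons for the curve to shift.

None of these concerns is likely to undermine the intended use. She should go ahead and have the aliquots prepared as in her own protocol, giving the EC50 as the nominal final concentration in the well. A roughly half-maximal burst on average is a sound expectation, with ordinary scatter between individual roots.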